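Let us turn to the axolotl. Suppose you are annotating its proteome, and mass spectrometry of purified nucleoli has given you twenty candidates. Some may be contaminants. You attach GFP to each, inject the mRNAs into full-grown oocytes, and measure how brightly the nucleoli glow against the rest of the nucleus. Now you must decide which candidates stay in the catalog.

Think of arriving at a theater after everyone is seated. Your fusion meets completed nucleoli, and if its native counterparts rarely leave, it may never get a seat. That probably explains why, in Xenopus oocytes, Gar1 accumulates while its partner dyskerin does not. Embryos keep adding seats, and there dyskerin accumulates.

So before discarding a candidate, inject the same mRNA into fertilized eggs, wait until nucleoli have formed after gastrulation, and measure enrichment again beside a fibrillarin control. We are extrapolating from frogs, so pilot the dose and timing in axolotl.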